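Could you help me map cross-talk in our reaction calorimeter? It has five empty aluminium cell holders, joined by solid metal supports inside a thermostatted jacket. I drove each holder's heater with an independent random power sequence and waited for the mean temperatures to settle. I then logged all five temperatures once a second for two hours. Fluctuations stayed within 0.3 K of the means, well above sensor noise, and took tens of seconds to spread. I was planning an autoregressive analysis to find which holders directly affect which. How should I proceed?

Your plan is suitable, and I would use partial directed coherence (PDC).

I would hesitate if any coupling might be nonlinear, for example through a reaction whose heat output rose steeply with temperature. A few such links can give PDC a crowded, false network that passes surrogate tests, and a nonlinear measure is then needed for comparison. Your holders are empty, however, and over 0.3 K heat flow through metal is effectively proportional to temperature difference. With random heating, you have a linear stochastic system and can proceed normally.

1. Subtract each channel's mean and confirm that no drift remains.

2. Fit multivariate autoregressive models to all five channels together. Keep the order with the lowest Bayesian information criterion, and check that little autocorrelation remains in the residuals.

3. Convert the coefficient matrices A_m to A(f) = I − Σ_m A_m exp(−2πifm/fs), where I is the identity matrix, m is the lag and fs is 1 Hz.

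4. Calculate the influence of holder j on holder i as |A_ij(f)|²/Σ_k|A_kj(f)|².

5. Make at least 100 surrogate datasets by randomising each channel's Fourier phases independently, and refit each. Keep a link if its PDC, averaged over a frequency range chosen beforehand, exceeds the surrogates' 95th percentile.

6. Simulate about 100 runs of a known thermal network with your record length and similar spectra, and count detections for every possible edge. Absent edges should turn up about 5% of the time or less. Groups have had mixed results with connectivity measures, so this is worth verifying for your instrument.

Read the surviving links as your cross-talk map. Expect many to come in pairs, since conduction works both ways. If the map is dense, that is reasonable for holders sharing metal supports, and it gives you no reason to change methods.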